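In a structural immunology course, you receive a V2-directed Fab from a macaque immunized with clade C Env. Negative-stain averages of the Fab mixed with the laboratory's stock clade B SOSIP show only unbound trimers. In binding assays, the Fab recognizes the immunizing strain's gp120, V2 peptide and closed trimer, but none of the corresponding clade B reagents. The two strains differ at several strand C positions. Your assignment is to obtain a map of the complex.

**1. What is the most useful change to make?**

Switch to the immunizing strain's stabilized trimer, which the Fab already binds. The ordinary explanation for an empty trimer is that the antibody does not recognize that strain, and the strand C differences fit this explanation. Collecting more images of the stock antigen will not supply missing contact residues.

**2. When would empty trimers call for a more open antigen, and does that apply here?**

They would when the epitope is present but hidden by neighboring protomers. The Fab then tends to appear on isolated protomers while closed trimers stay bare. That pattern need not mean that binding destroys trimers, because the antibody may require the assembled, occluded-open state. Improved neutralization upon N156 loss would be the reason to try N156Q in an otherwise stabilized construct. Since some N156 mutants bind PGT145 poorly and form more non-native particles, you would check binding before purification and integrity by EM before adding Fab.

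Here the Fab fails to bind even the clade B gp120 and peptide, which have no neighboring protomers to obstruct it. It also binds the matched trimer in its closed form. There is therefore no reason to remove the glycan.

**3. How should you obtain and check the map?**

Express the matched trimer with its glycan sites unchanged, and purify it by its established affinity step followed by size exclusion. Examine it alone to confirm that the batch contains intact trimers, and verify that the Fab binds this batch.

Incubate it with a molar excess of Fab, dilute just before applying it to grids, and stain. Classify the particles, select trimers with Fab density and reconstruct them. Fit trimer and Fab models to estimate the footprint and approach angle. Finally, compare the map with the unliganded control to confirm that the extra density belongs to the Fab.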